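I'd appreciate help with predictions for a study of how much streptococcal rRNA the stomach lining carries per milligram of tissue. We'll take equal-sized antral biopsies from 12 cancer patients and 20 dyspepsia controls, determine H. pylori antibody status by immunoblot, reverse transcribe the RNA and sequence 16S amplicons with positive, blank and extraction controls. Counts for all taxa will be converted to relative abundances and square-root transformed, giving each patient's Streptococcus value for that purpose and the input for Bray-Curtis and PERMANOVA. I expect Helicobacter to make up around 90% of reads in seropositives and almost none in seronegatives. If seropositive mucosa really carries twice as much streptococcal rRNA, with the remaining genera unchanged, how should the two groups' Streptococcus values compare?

Amplicon sequencing measures each taxon's share of the reads. Information about total rRNA per milligram is lost during amplification and normalisation, even with equal-sized biopsies. When Helicobacter takes 90% of the reads, everything else must fit into the remaining 10%.

Your seropositives will therefore show lower Streptococcus values despite carrying twice as much. Suppose seronegative tissue has 20 units of streptococcal rRNA and 80 of other genera, giving 20%. Seropositive tissue then has 40 and 80 units, plus 1,080 of Helicobacter, giving 3.3%. That is a sixfold apparent drop, or about 0.18 versus 0.45 after square-root transformation. Other starting proportions give a five- to tenfold drop before transformation. Bray-Curtis and PERMANOVA will also separate the groups largely because of Helicobacter.

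To measure the amount per milligram, weigh the biopsies and use Streptococcus-specific RT-qPCR with a standard curve, or add a known RNA spike-in before extraction. The ratio of Streptococcus to the other non-Helicobacter genera would also recover the doubling, but only if those genera really are unchanged.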